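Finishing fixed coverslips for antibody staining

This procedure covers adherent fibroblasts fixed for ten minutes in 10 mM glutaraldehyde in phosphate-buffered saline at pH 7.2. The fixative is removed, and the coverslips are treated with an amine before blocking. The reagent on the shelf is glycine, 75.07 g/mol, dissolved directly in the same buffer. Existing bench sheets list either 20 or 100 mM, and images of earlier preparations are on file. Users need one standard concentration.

Use 100 mM glycine, the customary generous excess.

A larger dose deserves suspicion when the quencher is an amine hydrochloride, such as lysine hydrochloride, or a free base neutralized with hydrochloric acid. Salt then rises with the amine and can slow its reaction with glutaraldehyde, so the dose should come from time courses with a salt-matched control. The formula weight here identifies plain glycine. It has no counterion and needs almost no adjustment to remain near neutral pH. Both listed recipes therefore contain essentially the same salt, and there is no added chloride for such a control to match.

1. Dissolve 0.375 g of glycine in phosphate-buffered saline and make up to 50 mL. This gives 100 mM, far more amine than the aldehyde left on a rinsed coverslip.

2. Confirm that the pH is about 7.2. Amines react more slowly in acidic solution because less of the unprotonated form is available.

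3. In the fume hood, transfer the fixative to its waste container and rinse the coverslips twice with buffer. Removing most of the glutaraldehyde first leaves less for the glycine to capture.

4. Cover the cells with glycine solution for 15 minutes at room temperature, then repeat with a fresh portion. Keep these times constant, because quenching is not instantaneous and all samples should have the same history.

5. Wash three times for five minutes each. This removes spare glycine and soluble reaction products before they meet the antibodies.

6. Block and stain as usual, including a coverslip without primary antibody. Leftover aldehyde groups can bind antibodies, and this control helps reveal nonspecific signal.

7. Inspect an unstained coverslip too, and compare cell shape with the filed images. Glutaraldehyde causes fluorescence that glycine does not fully remove, so some background alone is no reason to change the dose.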